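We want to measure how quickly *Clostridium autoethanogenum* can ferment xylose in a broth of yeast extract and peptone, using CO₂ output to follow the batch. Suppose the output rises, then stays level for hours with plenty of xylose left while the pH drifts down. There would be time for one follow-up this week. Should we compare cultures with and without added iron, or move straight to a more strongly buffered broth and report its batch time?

The telling detail is that xylose remains while the rate is flat. CO₂ output is roughly biomass multiplied by activity per cell, r = qX. Unrestricted growth makes X, and therefore r, rise exponentially, and sugar exhaustion makes r drop sharply. A level r with sugar present calls for another explanation.

Acid is a candidate, but fermentation lowers pH whether or not acid is limiting. A buffered culture could still lack a nutrient and give a misleading batch time. In *C. ljungdahlii* on yeast extract, tryptone and fructose, this pattern is caused by iron shortage. For your organism, that is a risk to test, and the dose is only a starting point.

Changing iron alone isolates its effect. Divide one active preculture into duplicates with and without 20 µM iron(II), or 8 mg/L ammonium iron(II) sulfate hexahydrate. Follow CO₂, OD, pH and xylose to the end. An earlier finish or higher OD points to iron, which iron(II) chloride can later confirm. An unchanged plateau sends you on to buffering, product inhibition and other nutrients. Spend this week on the iron comparison.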